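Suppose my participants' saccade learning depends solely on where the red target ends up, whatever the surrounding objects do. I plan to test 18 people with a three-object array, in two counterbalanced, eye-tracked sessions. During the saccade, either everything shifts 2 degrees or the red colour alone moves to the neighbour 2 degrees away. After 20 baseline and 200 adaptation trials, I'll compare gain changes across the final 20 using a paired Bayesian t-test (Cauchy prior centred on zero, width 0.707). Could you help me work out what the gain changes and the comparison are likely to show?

I start with the classic adaptation experiment, in which a lone dot steps during the saccade. It relies on the target being unambiguous and its error being consistent across trials. An array could break the first condition, because when only the colour moves, the visual system might follow the original, stationary object. But your supposition is that learning follows red alone, which removes that ambiguity. Provided the direction matches, both sessions deliver the same 2 degree error.

Could close neighbours pull the initial saccade towards the array's centre? They might, but the starting display is the same in both sessions, so baseline subtraction and pairing should largely remove that bias. I also consider retained adaptation, which could reduce the second session's change. Separate baselines and counterbalancing should make this mainly a small source of noise.

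So I expect similar, partial adaptation in both conditions, with gain falling for inward steps or rising, usually less, for outward ones. As a rough estimate, a 10 degree saccade with an inward step might shorten by 0.6 to 1.2 degrees, a gain change of 6 to 12%, against 20% for complete compensation.

The paired difference should be near zero, and the Bayes factor will probably favour no difference, though only modestly. With 18 people and a prior width of 0.707, even a t of exactly zero gives only about 4 to 1 for the null. A typical result would be roughly 3 to 1, and about four experiments in ten would fall below that threshold through sampling alone. I would show that each condition adapted, then report the Bayes factor with the interval for the difference. Clear adaptation in both, with weak to moderate evidence for equality, is what your hypothesis predicts.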